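When does a blank mean that nothing is there? Malaria-infected mosquito guts fixed with paraformaldehyde can show no parasites with the antibody 32F71, probably because fixation reshapes its binding site. Known infected material exposes the failure, whereas negative controls cannot. In general, absence is convincing only if the target would have been detectable.

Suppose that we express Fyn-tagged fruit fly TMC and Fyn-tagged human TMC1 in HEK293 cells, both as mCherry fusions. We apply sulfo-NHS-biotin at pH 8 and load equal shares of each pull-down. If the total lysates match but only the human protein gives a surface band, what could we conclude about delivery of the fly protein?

This negative rests on one class of site, and an unusable site looks just like a missing molecule.

| Role | Gut | Cultured cell |
|---|---|---|
| Probe | Antibody | Biotin reagent |
| Site | Folded epitope | Extracellular lysines |
| Suspected obstacle | Fixation | Membrane or salt bridges |
| Tempting error | No infection | No delivery |

We cannot yet conclude that the fly protein is retained. Biotinylation can overlook surface protein, as it does mouse TMC1, probably because the lysines are inaccessible. Success with human TMC1 validates no other ortholog.

Check the fly construct's model for exposed lysines, and test a known surface version against an ER-retained one. If labelling cannot be validated, there is no fixation step to skip, so change methods. Quantify confocal colocalisation with EGFP-CAAX, and confirm by plasma membrane fractionation with an ER contamination marker.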